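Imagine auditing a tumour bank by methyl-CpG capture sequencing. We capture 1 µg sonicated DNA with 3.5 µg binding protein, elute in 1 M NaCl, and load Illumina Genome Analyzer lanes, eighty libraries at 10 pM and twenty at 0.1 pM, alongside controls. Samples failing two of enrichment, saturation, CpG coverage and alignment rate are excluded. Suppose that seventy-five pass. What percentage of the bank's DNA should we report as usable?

Seventy-five passes out of a hundred suggests that 75% of the bank is usable. If that figure proved wrong despite good controls, the cause would have to be a step that makes sound DNA fail without affecting those controls. Capture controls show that binding and elution worked, and a sequencing control shows that the instrument ran properly. Neither shows that each library was loaded in sufficient quantity.

That points to the twenty libraries loaded at 0.1 pM. Cluster numbers scale roughly with loading concentration, so these should yield around a hundredth of the reads obtained at 10 pM. Enrichment and alignment rate are proportions and may still look normal. Saturation and CpG coverage, however, both depend on read count, so underloading alone can supply the two failures needed for exclusion. With a hundredfold deficit, most or all of the twenty would probably fail whatever their DNA quality.

The remaining question is why they were loaded so low. If poor DNA gave too little library to load more, their failures would partly reflect the bank, and the other eighty would be a flattering subset. Nothing stated establishes that, and even low library yield can arise from preparation losses or low tumour methylation. These samples have not had a fair test.

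The bank should therefore not be reported as 75% usable. Passes and read counts should first be tabulated by loading concentration. If, as expected, all seventy-five passes came from the 10 pM group, the result is 75 of 80, or about 94% of adequately sequenced samples usable for this assay, with twenty unassessed. That is the best estimate for the bank provided loading was unrelated to sample quality. The twenty should be requantified and rerun at 10 pM, with libraries remade where necessary, which would settle the overall figure between 75% and 95%.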